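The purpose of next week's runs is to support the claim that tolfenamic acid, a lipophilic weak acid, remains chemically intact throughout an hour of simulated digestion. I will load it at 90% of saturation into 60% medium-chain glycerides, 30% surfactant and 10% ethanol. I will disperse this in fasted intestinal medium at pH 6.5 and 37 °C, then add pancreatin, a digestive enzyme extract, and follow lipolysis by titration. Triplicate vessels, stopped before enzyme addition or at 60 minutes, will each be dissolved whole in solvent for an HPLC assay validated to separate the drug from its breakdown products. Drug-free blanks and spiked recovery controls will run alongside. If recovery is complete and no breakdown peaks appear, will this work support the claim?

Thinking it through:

Digestion of medium-chain glycerides reduces their solvent capacity, and a drug loaded at 90% of saturation may well precipitate as the surfactant is diluted and the lipid is hydrolysed. That would matter for a claim about solubilisation or absorption. Here, however, each vessel is dissolved whole, so drug in crystals, oil, micelles and water all reaches the same assay. Even if half precipitated, the expected recovery would remain 100%, and precipitation does not alter the molecule.

Chemical loss is the next consideration. Tolfenamic acid is a diarylamine carboxylic acid with no ester or amide bond for pancreatic hydrolases to cleave. Esterification with ethanol is conceivable, but a typical fortyfold dilution would leave about 0.25% ethanol, or roughly 50 mM, against 55 M water. That thousandfold excess favours the free acid, and most aqueous drug will be the unreactive carboxylate at pH 6.5. Any appreciable ester formation would in any case appear as lost parent compound.

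The digest could also interfere with measurement. However, a drug load of tens of milligrams per gram would give some hundreds of micrograms per millilitre after dispersion, so even 1% conversion would yield micrograms per millilitre, ordinarily within reach of HPLC. The blanks reveal overlapping peaks from the medium, the spikes reveal losses to precipitated protein, and the validated separation keeps breakdown products from being counted as parent. Inactive enzyme could make the test too gentle, but the titration will show directly whether lipolysis occurred.

Sampling only the beginning and end leaves little room for a hidden event. A degraded molecule would have to re-form almost quantitatively by 60 minutes, which is implausible for oxidation or decarboxylation. With ordinary assay precision of 1 to 2%, triplicates should resolve a loss of a few percent.

Complete recovery without breakdown peaks would support, with high confidence, the claim that tolfenamic acid remains chemically intact through this hour of simulated digestion, within the precision of the assay. The runs should go ahead as planned.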